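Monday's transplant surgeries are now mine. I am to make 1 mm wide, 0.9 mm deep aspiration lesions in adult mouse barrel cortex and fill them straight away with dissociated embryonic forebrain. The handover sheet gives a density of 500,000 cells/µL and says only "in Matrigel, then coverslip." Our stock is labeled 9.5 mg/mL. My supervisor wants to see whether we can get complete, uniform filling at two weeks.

The missing dilution is my biggest decision. I'll mix 10 µL Matrigel with 40 µL medium on ice and resuspend the cells in what I need of that.

This gives 1.9 mg/mL, uncomfortably short of the customary 3-4 for a firm gel. Still, a crowded suspension in a small hole can set at this strength. I mustn't round up for insurance, because 1:3 and 1:2 tend to leave unpredictable grafts with spaces along the wall. Dropping to 1:5 would probably cost area, though it might favor vessels.

Each lesion holds π × 0.5² × 0.9 = 0.71 µL. I'll wash until it stops bleeding, fill it, and keep another 0.5 µL handy for absorption. Then I'll allow 10-30 minutes for setting before covering it.

The basis for 1:4 is slim, and not every lab finds the same, so Monday will include 1:3 and 1:5 too. I'll judge the two-week sections on size, reproducibility, gaps and uniformity, and separately count vessels against the unoperated side.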